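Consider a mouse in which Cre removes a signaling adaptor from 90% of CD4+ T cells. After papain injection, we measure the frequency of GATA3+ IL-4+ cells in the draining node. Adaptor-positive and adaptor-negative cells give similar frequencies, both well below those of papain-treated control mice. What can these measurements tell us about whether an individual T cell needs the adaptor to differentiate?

In a simple model, an intact cell differentiates with probability S(f), where f is the gene-sufficient fraction. S rises with f because responding cells supply the inducing IL-4. A deleted cell differentiates with probability kS(f), so an intrinsic requirement means k < 1.

The observable gap is (1 − k)S(f). It vanishes when k = 1, but also disappears into background when S approaches zero. With f = 0.1 and intact cells failing, equality cannot establish k.

We must therefore raise f. Mixing marrow with mutant share m and deletion efficiency d gives f = 1 − md. Equal parts give 0.55 here.

Accordingly, give irradiated CD45.1 hosts equal CD45.2 mutant and CD45.1/CD45.2 wild-type marrow, and wait at least eight weeks before injecting papain. Verify that S has recovered by comparing wild-type donor cells with control-only chimeras, and reduce m if it has not. Then test adaptor-negative mutant cells against wild-type donor cells, paired by mouse. A remaining deficit implies k < 1.

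IL-4 shortage is a plausible assumption with little direct evidence, which is why recovery must be measured.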